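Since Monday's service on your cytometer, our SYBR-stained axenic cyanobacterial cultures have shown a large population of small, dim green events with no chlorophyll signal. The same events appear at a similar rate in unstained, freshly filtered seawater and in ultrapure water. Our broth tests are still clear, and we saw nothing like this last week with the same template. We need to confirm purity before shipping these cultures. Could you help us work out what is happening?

This is almost certainly background from our cytometer. Events appearing at a similar rate in unstained seawater and ultrapure water can't be SYBR-stained bacteria from your cultures. They could hide a real contaminant, though, so we should remove them before you confirm purity.

There are three causes worth checking, likeliest first:

- The threshold may now sit in the noise. Realignment or detector adjustments can shift signals even with an unchanged template. We'll compare bead positions with the pre-service records, then reset the green gain and threshold using a stained sample known to contain bacteria.
- The service may have introduced air or debris. We'll check the fittings, purge the sheath filter, clean and prime the flow cell, and flush with fresh filtered sheath for about 30 minutes, replacing the filter if necessary.
- There may be an optical or electrical fault. If bead peaks remain broad, or noise still overlaps the bacteria after cleaning, we'll call the engineer back.

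The quickest test is to run ultrapure water at low and high sample flow rates and plot events against time. A roughly unchanged number per second points to noise or sheath background, bursts suggest bubbles, and a rate that rises with flow suggests a dirty sample line. Please send us one file from last week and one from this week, and avoid simply raising the threshold, which could exclude small bacteria too.

Once the blanks are clean, bring stained and unstained culture, stained sterile medium, and an aliquot of culture spiked with bacteria. You want the spike clearly resolved and the culture's chlorophyll-negative counts no higher than the stained blank. Use exponentially growing cultures, because dead cyanobacteria lose pigment and can resemble heterotrophs.

If shipping can't wait, collect about 1 mL on a black 0.2 µm filter, stain with SYBR or DAPI, and examine at least 20 fields by epifluorescence. If you find no unpigmented bacteria and your broths remain clear, it's reasonable to ship.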